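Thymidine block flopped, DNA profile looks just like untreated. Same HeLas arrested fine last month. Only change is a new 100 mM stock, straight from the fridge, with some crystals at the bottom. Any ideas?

Those crystals are very likely your thymidine. At 100 mM it can come out of solution in the fridge, or may never have fully dissolved, so the liquid you pipetted was weaker than you thought.

Warm the whole tube to 37°C and vortex until it is completely clear, checking against the light. Since you have already drawn off some liquid, the redissolved stock will be a little stronger than labeled. If you took much, it won't clear, or it was filtered with solid still present, make it fresh. That takes 24.2 mg/mL in water or PBS, dissolved warm before sterile filtering. Freeze single-use aliquots at -20°C, and warm and inspect each before use.

For the repeat, start at about 25 to 30% confluence and use 2 mM, a 1:50 dilution. Treat for 18 to 24 hours for a single block. For tighter synchrony, block for 18 hours, wash twice with warm PBS, release for 9 hours and block again for about 17.

Before committing a big experiment, run one overnight test with untreated cells, the redissolved stock and a fresh stock or last month's, if any remains. A good block gives a G1/early S pileup with little G2/M.

- If both stocks arrest the cells, precipitation was the problem.
- If only the comparison stock works, discard the suspect one and check the weighing, arithmetic and bottle it came from. A completely unchanged profile makes this worth checking anyway, since a modest underdose usually still causes some S-phase accumulation.
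- If neither works, check the dilution and whether both came from the same powder, then try a new lot and freshly thawed cells. Overnight hydroxyurea at 2 mM or aphidicolin at 1 to 2 µg/mL is a good substitute meanwhile.

A quick look before harvesting can save you a flow run, since a blocked dish should have almost no rounded mitotic cells compared with the control.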